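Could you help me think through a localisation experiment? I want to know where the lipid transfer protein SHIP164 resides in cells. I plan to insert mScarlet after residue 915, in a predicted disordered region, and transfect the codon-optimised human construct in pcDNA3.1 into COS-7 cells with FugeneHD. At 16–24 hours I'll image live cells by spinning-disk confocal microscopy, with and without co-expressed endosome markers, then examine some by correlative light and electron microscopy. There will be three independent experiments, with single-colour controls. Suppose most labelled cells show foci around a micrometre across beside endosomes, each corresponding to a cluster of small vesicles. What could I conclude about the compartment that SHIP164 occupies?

The aim is to locate native SHIP164, but the imaged protein differs from it in both its tag and its abundance. An insertion in a disordered region should spare the lipid-binding fold. It could interrupt a short binding motif, but that is the smaller concern.

Abundance matters much more. The construct is codon-optimised and driven by a CMV promoter, and pcDNA3.1 carries an SV40 origin that permits replication in COS-7 cells. Levels roughly tens of times the native amount or more are plausible. A protein that binds vesicles and partners on neighbouring membranes could, at that excess, gather vesicles together or delay their onward traffic. As a rough estimate, a micrometre-wide cluster could hold a thousand or more 60 nm vesicles, a substantial accumulation that excess protein could readily have caused.

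None of the comparisons cancels this effect. Single-colour controls test spectral separation, and repeat transfections reproduce the same excess. Correlative microscopy establishes that the foci contain vesicles and are not simply protein aggregates, but it cannot show that those clusters existed before transfection. Cells without endosome markers control only for the markers' effects.

The supported conclusion is that overexpressed SHIP164 associates with clusters of small vesicles beside endosomes. Its affinity for such vesicles is probably real, but the large clusters are likely to be induced or enlarged by expression. Native protein more probably occupies much smaller, fainter puncta, which need not have the same distribution. Defining that compartment requires an endogenous knock-in tag or knockout-validated antibody staining. Relating focus size to expression level, and looking for equivalent clusters by electron microscopy in untransfected cells, would show how much the construct has remodelled it.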